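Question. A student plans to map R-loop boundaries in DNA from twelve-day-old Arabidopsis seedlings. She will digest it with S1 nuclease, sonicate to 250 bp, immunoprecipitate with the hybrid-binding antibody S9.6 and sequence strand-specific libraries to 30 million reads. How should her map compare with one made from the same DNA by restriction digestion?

Model answer. She is using an enzyme to trim around a structure that she must afterwards recover. Such trimming gives a true outline only if it stops at the border and spares what lies inside. Otherwise the ends move, and less material may survive for capture.

Here the structure is the RNA–DNA hybrid. She may hope for the restriction map with sharper edges, but should expect weaker enrichment at known peaks, poorer strand-specific agreement and shifted boundaries, which she could mistake for real junctions. S1 may attack the hybrid itself, although this is unproven.

She should use mung bean nuclease, which removes the displaced strand and cuts the junctions while leaving hybrids largely intact. She should digest with 5 U in 100 µl overnight at 37 °C and purify with phenol-chloroform before sonicating. Her peaks should then match the restriction map in locus and strand, and mostly be narrower.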